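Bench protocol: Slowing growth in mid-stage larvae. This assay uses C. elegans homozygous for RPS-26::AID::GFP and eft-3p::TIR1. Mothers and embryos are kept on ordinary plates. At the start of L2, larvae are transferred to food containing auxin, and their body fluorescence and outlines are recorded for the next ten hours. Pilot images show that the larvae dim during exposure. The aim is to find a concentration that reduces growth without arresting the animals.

1. Keep this strain. Driver choice becomes an obstacle when treating mothers to deplete hatchlings, where gld-1p can fail at high doses and sun-1p is preferred. Here, the measured larvae receive auxin themselves and express TIR1 throughout the soma.
2. Run an ordinary dose series, because the pilot already shows a response. Include untreated larvae of the same strain to account for the tag.
3. Calculate background-subtracted fluorescence per area and the slope of ln(volume) against time, to link depletion to growth.
4. Choose the lowest dose that reproducibly slows growth while allowing development to continue.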